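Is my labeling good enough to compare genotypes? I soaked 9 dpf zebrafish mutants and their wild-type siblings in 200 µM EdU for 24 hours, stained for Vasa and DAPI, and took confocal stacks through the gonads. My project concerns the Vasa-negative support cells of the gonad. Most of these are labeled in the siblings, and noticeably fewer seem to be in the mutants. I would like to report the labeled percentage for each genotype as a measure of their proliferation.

Yes, go ahead. The time to worry about EdU baths at this age is when you are measuring germ cells. From about 8 to 13 dpf they can remain blank even as they multiply, possibly because they incorporate the analog poorly, and labeled neighbors cannot vouch for them. That question would call for phospho-histone H3 staining. Labs differ on whether they see the problem, so check EdU against wild-type germ cell counts over time if you ever take it up.

Your cells are Vasa-negative soma, which labels well by immersion, and your siblings show incorporation in the very population you are scoring.

Outline each gonad by the same rule, hide the genotypes, and count every somatic nucleus once. Calculate 100 × EdU-positive somatic cells / all somatic cells. Keep stage, exposure and signal threshold matched, and compare the groups with each fish as one replicate. Describe the result as the percentage of somatic gonad cells labeled over a 24-hour exposure.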